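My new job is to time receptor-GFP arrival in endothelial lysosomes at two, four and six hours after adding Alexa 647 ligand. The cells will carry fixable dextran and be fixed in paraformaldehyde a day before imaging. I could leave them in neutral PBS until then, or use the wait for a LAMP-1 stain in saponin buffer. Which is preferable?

The first choice trusts a long soak to reach the inside of a membrane-bound space. Yet a barrier that survives preparation can shield its contents from later steps. I remember that DNA-removal columns leave bacterial DNA in sputum RNA, probably because the bacteria were never broken open.

My lysosomes might similarly survive fixation closed, keeping enough acid to suppress GFP. I would see ligand arrive and record the receptor as late, recycled or digested. The acidity is conjecture, but for at least one receptor in these cells, GFP that is invisible after neutral storage shows up after permeabilization.

I will take the saponin route, since soaking alone cannot make a negative trustworthy. Each time point gets 0.25 mg/mL in neutral PBS for 20 minutes at room temperature, with a sister dish left unpermeabilized. I will hold the microscope settings constant and compare GFP using dextran outlines in both, so that LAMP-1-positive late endosomes cannot be mistaken for recovered lysosomal signal.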